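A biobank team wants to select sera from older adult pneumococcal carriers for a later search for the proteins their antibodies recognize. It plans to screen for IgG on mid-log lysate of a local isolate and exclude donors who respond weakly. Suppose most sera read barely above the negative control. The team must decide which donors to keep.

**1. Why would excluding the low readers be premature?**

Adult carriers' sera generally react weakly with mid-log broth lysate and more strongly with biofilm lysate. This happens at equal total protein, which does not ensure equal amounts of each antigen. The planned screen could discard sera containing the very antibodies the team wants.

**2. If the local isolate shows little biofilm by crystal violet staining, is growing it in a dish enough?**

No. The stronger signal depends on a coating strain that forms good biofilms. The team should include one, such as TIGR4, and use the same coatings for all donors.

**3. How should the selection proceed?**

Grow a 24-hour biofilm on polystyrene in Todd-Hewitt broth with yeast extract, wash it twice and collect it. Take broth cells at an optical density of 0.3–0.5. After identical detergent lysis, coat separate wells with each preparation at 2 µg/mL and retest the stored sera at 1:1,000. Record both values, and keep donors who respond well on either coating as candidates.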